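Scarce rings in an actin gliding assay are easily misread as a shortage of filaments. In fact, motor-driven filaments form rotating rings best at moderate density, and crowding probably traps them in straight streams.

Poor recovery of nuclei from frozen shrimp digestive gland likewise invites more detergent. Thawing has already freed them, however, and detergent can ruin them, probably by direct attack. In both cases, extra effort reduces the yield.

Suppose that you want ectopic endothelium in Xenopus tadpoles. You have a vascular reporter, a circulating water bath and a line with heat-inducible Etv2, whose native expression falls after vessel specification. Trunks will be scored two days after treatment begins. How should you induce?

Here too, an input can be raised freely and may overshoot. Shocks take the place of actin or detergent, and too many could make responsive tissue look resistant. Repeated pulses of a transient factor can cancel what one achieves: zebrafish muscle shows strong kdrl:GFP after one Etv2 induction, and almost none after four given 12 hours apart. Frogs need their own test, because cultured human cells convert during continuous exposure.

1. Give single shocks at several ages to find when the tissue responds.
2. From that age, compare one, two and four shocks, imaging all groups at the same stage.
3. Heat siblings lacking inducible Etv2 equally, and score native vessels too.
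4. Where tolerated, add continuous induction with and without withdrawal, and choose by cells that join perfused vessels.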